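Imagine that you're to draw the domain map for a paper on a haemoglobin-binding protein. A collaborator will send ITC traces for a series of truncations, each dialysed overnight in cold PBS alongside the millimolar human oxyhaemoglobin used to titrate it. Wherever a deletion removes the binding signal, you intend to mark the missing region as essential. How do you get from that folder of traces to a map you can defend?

Each of those traces begins the evening before the run. Mismatched buffers produce heat on mixing, so people dialyse the two proteins in one bath, and next day the instrument records the heat of each injection. You are therefore seeing what the proteins can do after a night in that bath.

And that night matters. Without a reductant, concentrated human Hb and one version of the receptor HpuA can lose their interaction, even at four degrees. Perhaps the Hb oxidises, or perhaps the partner's cysteines do, but neither idea has been tested. If your protein behaves similarly, you will label a region essential when the fragment lacking it binds perfectly well.

So before drawing anything, take a fragment that looks negative and ask for this check. First, prepare fresh Hb at 1.3 mM tetramer and fresh fragment at 130 to 200 μM. Both must be new, because we don't know which one fails. Second, split each sample. Dialyse one pair overnight at four degrees against excess PBS, and the other against PBS with 1 mM β-mercaptoethanol. That additive owes its place to hands-on experience, with no paired comparison documented. Third, titrate Hb into each fragment sample identically at 25 degrees. Fourth, subtract a run of Hb into the corresponding dialysate, because diluted tetramers fall apart and give a signal of their own.

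Now read the outcome. If reductant clearly improves binding, keep it and have every unprotected negative repeated. You haven't learned which protein was damaged, but your map doesn't need that. If the plain pair binds as well or better, carry on in plain buffer. If both are flat, the question is still open, so test undialysed proteins by pull-down or NMR, which can see binding that calorimetry misses.

Better still, write to your collaborator before the dialysis starts and ask for both proteins to be protected. Then build the map from those runs.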